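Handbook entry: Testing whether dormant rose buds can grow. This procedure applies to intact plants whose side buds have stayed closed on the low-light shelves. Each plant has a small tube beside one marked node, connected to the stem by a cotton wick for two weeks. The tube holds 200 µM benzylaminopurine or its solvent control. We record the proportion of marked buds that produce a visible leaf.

1. Read the concentration first, because it decides the route. Sugar at 300 mM or more can crystallize on cotton and needs feeding through a cut leaf rachis. This solution is a micromolar hormone, so the usual wick is right.
2. Thread the wick through a 0.5 mm hole about 5 mm below the node, to deliver the hormone near the bud.
3. Shield the wick and keep the tube filled, so that supply is continuous.
4. Thread the controls identically to match the wounding, then score outgrowth as usual.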